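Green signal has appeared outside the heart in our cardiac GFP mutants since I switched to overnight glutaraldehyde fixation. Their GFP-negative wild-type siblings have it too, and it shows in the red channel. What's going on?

This is almost certainly glutaraldehyde autofluorescence. Glutaraldehyde reacts with tissue amines to form products that glow across the green and red channels. Your GFP-negative siblings show that the signal needs neither the transgene nor the mutation, so it isn't evidence of ectopic expression.

Switch to fresh, methanol-free 4% paraformaldehyde in PBS, for about two hours at room temperature or overnight at 4 °C for small specimens. Wash well and keep samples dark. To confirm the cause, split some GFP-negative siblings between the two fixatives and image them with identical settings. The glow should largely disappear with paraformaldehyde.

For samples you've already fixed, try 1 mg/ml sodium borohydride in cold PBS, three times for ten minutes, followed by thorough washing. Make it immediately before use and leave the tubes uncapped in a hood, as it releases hydrogen. Test a spare first, because bubbles can damage tissue and GFP may dim. Glycine alone won't do much for this. If background persists, use anti-GFP with a far-red secondary, where autofluorescence is usually weaker, or spectral unmixing with a negative sibling as the reference.

If you need glutaraldehyde for electron microscopy, image GFP beforehand or fix separate siblings for each purpose. Avoid comparing cardiac intensities across the two fixatives, since the heart will have picked up background too.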